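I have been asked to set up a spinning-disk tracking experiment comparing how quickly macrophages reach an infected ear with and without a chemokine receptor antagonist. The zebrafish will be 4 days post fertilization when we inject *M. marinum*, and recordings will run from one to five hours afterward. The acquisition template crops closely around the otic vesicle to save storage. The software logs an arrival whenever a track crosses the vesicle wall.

I need to reconsider what counts as arriving. Crossing the wall would be a reasonable definition on day 3. In these older fish, macrophages enter less readily, and a cell can migrate all the way to the ear and settle beside it without being logged. Both arrival curves could look flat even if the antagonist works.

The crop has to change first, because I cannot recover tissue I never imaged. I will take wide pilot recordings of untreated wild types, both infected and mock-injected, and plot cell density by distance from the wall. The point where the curves meet will define my outer boundary for every group.

In each frame, I will tally cells inside the vesicle and in this margin, add them, and subtract the matching treatment's mock mean.

The reduced entry has only been described qualitatively, so I will watch where tracks actually end and see whether moving the boundary a little changes my conclusion. If we must keep the existing template, I will schedule injections a day earlier.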